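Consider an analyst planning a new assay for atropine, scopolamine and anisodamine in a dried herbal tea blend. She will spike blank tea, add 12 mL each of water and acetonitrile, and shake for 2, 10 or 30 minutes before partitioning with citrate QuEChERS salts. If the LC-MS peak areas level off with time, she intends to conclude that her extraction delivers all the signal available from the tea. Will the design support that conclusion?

A spike's peak area arises from two things: how much alkaloid reaches the vial, and how well it ionizes among the other extracted compounds. A plateau shows only that further shaking does not improve the outcome. Her design cannot support the conclusion, because every tube contains water. With tropane-spiked herbal tea, equal volumes of water and acetonitrile give smaller peaks than acetonitrile alone, and the gap survives 30 minutes of shaking. Protonated alkaloids may remain in the aqueous layer, or water may extract more suppressing matrix.

She should start from the following dry procedure for green tea, adopting its conditions together before varying any.

1. Combine 2.5 g of tea with 20 mL of acetonitrile and no water.
2. Vortex for 1 minute and shake for 30 minutes.
3. Add magnesium sulfate (1 g), sodium chloride (0.25 g), trisodium citrate dihydrate (0.25 g) and disodium hydrogen citrate sesquihydrate (0.12 g).
4. Vortex and centrifuge, then clean the extract with PSA sorbent and magnesium sulfate.
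5. Concentrate twentyfold into methanol.

This does not guarantee full recovery or the largest peak for every analyte. Anisodamine responds still more strongly with 10 mL of acetonitrile and no shaking.

She should then examine the effect of water in her own blend.

6. Extract blanks wet and dry, with the same acetonitrile volume, salts and shaking.
7. In each condition, spike one set before extraction and another, at the equivalent level, in the final extract. Call their raw areas B and F.
8. Compare the conditions. Lower B/F with water indicates extra preparation loss, while lower F indicates extra suppression. If neither falls, water costs no spike signal in this blend.
9. Apply both extractions to naturally contaminated tea, since spikes do not test release from within plant tissue.

She should proceed with the dry extraction unless this comparison makes the case for hydration.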